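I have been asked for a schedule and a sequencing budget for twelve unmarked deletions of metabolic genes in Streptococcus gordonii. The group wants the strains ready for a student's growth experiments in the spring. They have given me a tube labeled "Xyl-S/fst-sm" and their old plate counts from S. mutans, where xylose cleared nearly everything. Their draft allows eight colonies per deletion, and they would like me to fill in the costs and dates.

The label doesn't say which residue sits at XylR position seven. A7S and A7T look alike in S. mutans, so those counts can't tell me. In S. gordonii, A7T should select about a thousandfold and A7S hardly at all, which could turn eight colonies into thousands. That expectation rests on one strain, so I must check ours. Before quoting anything, I'll sequence the cassette, get A7T if necessary, and plate insertions at each locus with and without xylose. I'll budget where counts fall at least a thousandfold and uninduced growth is normal, and allow time for rebuilding elsewhere.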